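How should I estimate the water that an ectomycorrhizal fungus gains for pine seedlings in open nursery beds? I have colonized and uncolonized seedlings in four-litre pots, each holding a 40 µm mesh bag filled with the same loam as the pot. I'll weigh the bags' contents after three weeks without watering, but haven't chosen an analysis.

Your pots contain a boundary that the beds lack. If a boundary slows water in the controls, anything that carries water over it will look more useful than it would be in open ground. Uncolonized bags could stay artificially wet, inflating the apparent gain for your pines.

Drying loam can lose hydraulic contact with mesh, probably through shrinkage, so hyphae may merely restore normal flow. For your fungus and bags this is a suspicion, and you should test it before choosing to subtract.

Dry replicate fungus-free cores from the top, half with bag fabric across the middle, and track weight and the potentials on both sides. A larger potential difference with fabric at similar flux indicates a barrier. At harvest, sample outside the bags too, and use the cores and a retention curve to predict inside moisture with and without fabric. Controls should match the first prediction. Only colonized bags drier than the second suggest extra uptake.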